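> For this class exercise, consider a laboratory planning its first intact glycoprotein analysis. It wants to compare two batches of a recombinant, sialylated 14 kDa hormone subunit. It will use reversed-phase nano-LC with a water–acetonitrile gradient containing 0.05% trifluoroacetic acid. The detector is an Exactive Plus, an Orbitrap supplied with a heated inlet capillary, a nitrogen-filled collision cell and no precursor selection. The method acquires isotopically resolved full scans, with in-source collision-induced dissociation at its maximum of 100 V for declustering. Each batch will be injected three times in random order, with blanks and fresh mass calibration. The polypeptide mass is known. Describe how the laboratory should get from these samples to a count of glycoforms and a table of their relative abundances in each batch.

The natural route is to deconvolve the spectra, subtract the polypeptide mass and match the remainders to sugar compositions. That works only if each mass represents a molecule that was in the sample.

Resolution should be adequate at 14 kDa, and calibration, blanks and random order cover drift and carryover. Maximum source voltage raises the possibility of stripping sialic acids, but the setting alone does not establish either fragmentation or complete declustering. Consider what it has to remove. Trifluoroacetic acid at 0.05% is about 6.5 mM, against roughly micromolar protein, and becomes paired with basic sites as droplets dry. With a thousandfold excess and only brief activation in the source, some adducts may well survive, and the voltage can go no higher.

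Each adds 113.99 Da. If twenty real glycoforms each carried zero, one or two adducts, the software could report sixty species. Some would look convincing: one sialic acid plus one adduct is 405.09 Da, while two N-acetylhexosamines are 406.16 Da, close to a one-isotope deconvolution error. Adduction may also vary with sialylation, distorting abundances. All three injections would reproduce these errors. I consider this a likely problem, though only spectra can confirm it.

The collision cell offers another stage of declustering. It needs no precursor selection, because all ions can be activated gently together. Before the comparison, the laboratory should inject a pooled sample at several low collision energies and choose the lowest that collapses the coeluting 114 Da ladders. Sugar loss competes with adduct removal, so it should stop short of the point where sialic acid oxonium ions and coeluting peaks 291.10 Da lighter increase, reducing the source voltage if those already appear.

With settings fixed, it should run both batches, deconvolve across the elution range and assign any remaining adducts to their parents. It should count compositions found in all three injections, recognising that isomers are unresolved by mass. The table then gives each composition's area, summed over charge states, as a percentage of total glycoform signal, with its mean and standard deviation per batch.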